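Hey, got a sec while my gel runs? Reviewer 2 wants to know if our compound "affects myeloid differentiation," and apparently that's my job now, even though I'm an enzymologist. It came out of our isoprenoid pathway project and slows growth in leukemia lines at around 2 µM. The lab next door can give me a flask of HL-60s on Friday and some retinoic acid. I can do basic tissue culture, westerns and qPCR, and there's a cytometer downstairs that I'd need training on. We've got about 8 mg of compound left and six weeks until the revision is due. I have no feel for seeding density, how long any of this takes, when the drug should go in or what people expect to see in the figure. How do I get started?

Sure. Run vehicle, compound, 1 µM all-trans retinoic acid (ATRA) and both together for five days, then measure CD11b by flow and qPCR. That tests whether your compound induces, enhances or blocks differentiation. Book cytometer training and order primers, a conjugated anti-human CD11b antibody, isotype control, Fc block and viability dye today.

Grow the cells for a week in the neighbors' medium, keeping them below a million/mL. Seed 2 mL wells at 150,000/mL and add both drugs together, trying your compound at 0.5, 1 and 2 µM. Match DMSO at 0.1% or less, protect ATRA from light, and split on day 3 with fresh drugs. You'll need under a milligram.

Pilot in week two. ATRA alone should clearly raise CD11b. If it doesn't, try fresh ATRA or 1.25% DMSO as the inducer. Then run three independent experiments over weeks three to five, at doses leaving viability above 80%.

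The figure needs CD11b histograms and quantification, cell counts, viability and Giemsa-stained cytospins showing nuclear indentation or lobing. Add qPCR for ITGAM (CD11b), ITGB2 and CEBPE against a stable reference gene, which is also your fallback if training slips.

If your compound impairs prenylation, it could suppress both CD11b delivery to the surface and nuclear lobing in cells that are still differentiating, so only report a block if the transcripts also fail to rise. If they rise but staining stays low, wash the compound out at 24 hours, restore ATRA and check that surface CD11b appears, even if nuclei stay round.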